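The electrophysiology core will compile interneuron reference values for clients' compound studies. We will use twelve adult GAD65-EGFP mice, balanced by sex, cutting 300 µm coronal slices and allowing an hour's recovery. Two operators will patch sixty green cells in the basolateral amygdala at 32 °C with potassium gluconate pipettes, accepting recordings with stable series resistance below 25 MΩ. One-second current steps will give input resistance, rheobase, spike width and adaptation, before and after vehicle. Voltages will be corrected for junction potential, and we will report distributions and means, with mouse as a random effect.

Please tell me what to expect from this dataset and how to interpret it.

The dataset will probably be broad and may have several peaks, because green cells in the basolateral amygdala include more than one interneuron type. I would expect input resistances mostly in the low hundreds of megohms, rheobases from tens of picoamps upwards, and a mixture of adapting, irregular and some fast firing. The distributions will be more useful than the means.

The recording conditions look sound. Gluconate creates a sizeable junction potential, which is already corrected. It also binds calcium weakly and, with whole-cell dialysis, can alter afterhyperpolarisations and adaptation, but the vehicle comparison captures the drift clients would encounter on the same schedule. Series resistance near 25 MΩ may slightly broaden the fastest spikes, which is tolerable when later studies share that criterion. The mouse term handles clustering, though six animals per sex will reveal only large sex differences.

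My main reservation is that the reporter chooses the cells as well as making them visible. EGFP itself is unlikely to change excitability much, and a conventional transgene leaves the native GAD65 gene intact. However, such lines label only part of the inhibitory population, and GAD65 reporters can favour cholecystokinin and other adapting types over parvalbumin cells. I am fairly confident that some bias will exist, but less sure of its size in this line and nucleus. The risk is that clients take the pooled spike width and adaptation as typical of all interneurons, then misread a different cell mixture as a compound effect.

Since the reporter chooses the cells, I should also ask whether its specificity has been established in this particular nucleus. Nothing in the plan tests that, and faithful expression in cortex would not guarantee it here. The answer has had to come from examining the tissue, as no general principle supplies it: a substantial minority of green cells here, possibly one in three, appear to be principal neurons. The evidence is limited, so your own share needs measuring. An extra peak or long tail could therefore represent excitatory cells, making pooled values unsafe as interneuron references.

Keep the recording conditions, but include biocytin and identify each cell afterwards. Densely spiny, CaMKII-positive cells count as principal neurons, and sparsely spiny cells with VGAT-positive boutons as interneurons. Soma size and firing overlap too much with cholecystokinin basket cells to substitute for this. Plan on ninety or more recordings, list principal and unresolved cells separately, and build the reference from confirmed interneurons, noting that fast-spiking types may be underrepresented.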